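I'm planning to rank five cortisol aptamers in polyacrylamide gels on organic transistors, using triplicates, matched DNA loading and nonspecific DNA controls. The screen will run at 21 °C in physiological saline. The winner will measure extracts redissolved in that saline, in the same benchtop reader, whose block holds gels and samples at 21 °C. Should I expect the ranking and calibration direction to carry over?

Many would worry that the brightest performer simply has more DNA, but your matched loading deals with that. More interesting is that unlike candidates share one test setting, which can favour those that happen to suit it. With these sensors, warming or cooling can erase or invert the signal while cortisol still binds, apparently by changing how the aptamer refolds.

To spoil a choice, though, that effect needs a difference between testing and use, and your block removes it. An aptamer that responds only at 37 °C really is useless in your reader.

So yes, expect both to carry over. Run the screen at 21 °C as planned. Let the blank settle, add cortisol in ascending steps of 15 minutes, and record the signed amplitude change. Choose the candidate that most clearly exceeds the controls over your concentration range, and calibrate in the direction it shows.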